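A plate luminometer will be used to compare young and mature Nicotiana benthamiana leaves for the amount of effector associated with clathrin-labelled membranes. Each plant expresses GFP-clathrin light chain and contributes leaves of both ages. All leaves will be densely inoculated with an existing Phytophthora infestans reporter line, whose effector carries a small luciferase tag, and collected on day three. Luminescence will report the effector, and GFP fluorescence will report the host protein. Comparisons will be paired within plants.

The main endpoint will be measured on membranes immunocaptured from the 30,000 × g pellet. The conventional 100,000 × g fraction could leave both ages near background, probably because loaded compartments retain clathrin at endosome size and sediment earlier. Bright crude pellets will not justify a choice, because the luminometer also counts effector in unrelated vesicles.

Equal tissue masses will be homogenized, freed of debris and spun successively at the two speeds. Each pellet will be resuspended, bound separately to anti-GFP beads and washed, all without detergent. After subtracting readings from beads exposed to infected, bait-free extracts, we will record total luminescence and luminescence divided by captured GFP.

Because the fraction preference derives mainly from a few qualitative blots, an initial batch will compare both pellets on both measures at each age. The fraction will then be fixed, and the mature-leaf ratio subtracted from the young-leaf ratio for each plant.

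Valid captures must lack ER, Golgi and chloroplast markers and give background readings for a similarly tagged extracellular protein. Differences will be interpreted as changes in association.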